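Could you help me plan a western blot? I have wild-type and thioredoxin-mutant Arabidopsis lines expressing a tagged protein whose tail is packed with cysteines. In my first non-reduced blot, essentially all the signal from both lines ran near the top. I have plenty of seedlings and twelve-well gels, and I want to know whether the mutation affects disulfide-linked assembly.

The standard design pairs non-reduced with fully reduced lanes, but yours would show all oligomer and then all monomer, even if one line had more crosslinks. Intermediate reduction should free the loosely tethered subunits first and expose such a difference.

Lyse without reductant in 100 mM N-ethylmaleimide to block free thiols. Divide each lysate into SDS buffers with 0, 1, 4, 10 and 30% final β-mercaptoethanol. This range is an untested starting point, but keep the high doses, since the customary 4% may leave much of your protein linked. Match protein concentration and exposure time, and heat everything at 98°C for ten minutes.

Load the genotypes together at each dose, with a ladder, and put reductant-free untagged extract after the zero pair to buffer diffusion. Transfer the wells too, and calculate oligomer/(monomer + dimer + oligomer).

Pick a dose where wild type clearly shows both forms and repeat it with independent preparations. Trust a difference that keeps its direction across informative doses, and describe it as altered resistance to reduction.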